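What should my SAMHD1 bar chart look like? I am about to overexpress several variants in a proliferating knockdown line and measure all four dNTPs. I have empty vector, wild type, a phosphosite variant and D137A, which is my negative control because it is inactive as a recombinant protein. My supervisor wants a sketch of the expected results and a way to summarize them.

Your negative control is mutated in an allosteric site, and you are going to overexpress it. D137A tetramerizes and hydrolyzes poorly when purified, but its catalytic residues are still there, and in cells it can lower dNTPs. Abundant protein, cellular GTP or mixing with remaining endogenous subunits might help it along, though the cause is not established.

Here is how I would proceed.

First, add a catalytic-site mutant such as D207N and make that your negative control. Adjust the plasmid amounts until a western blot shows comparable expression.

Second, sketch empty vector and D207N as tall bars, wild type as a short one, and D137A in between. If your phosphosite is T592, draw that variant close to wild type. Pencil in the D137A height, because there is no dependable number for it.

Third, run a pilot. The support for this pattern is slim and other labs have had mixed results, so see whether it holds in your line. It may not carry over to endogenous expression or nondividing cells.

Fourth, summarize each nucleotide with R = (empty vector − mutant) / (empty vector − wild type). A value of zero means no depletion, and one means as much as wild type. Get your error bars from separate transfections and compare each mutant with both controls. Don't label the axis "enzyme activity", because synthesis and consumption also shape the pools.

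Fifth, check that D207N comes out around zero and that a second assay gives the same order. LC-MS/MS and single-nucleotide incorporation make a good pair.

Sixth, if D137A is above zero, bring its expression down toward the native level to see whether abundance matters. Then try knockout cells to see whether endogenous protein contributes.

Finally, measure any downstream phenotype directly. A variant can lose a cellular function while still depleting dNTPs.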